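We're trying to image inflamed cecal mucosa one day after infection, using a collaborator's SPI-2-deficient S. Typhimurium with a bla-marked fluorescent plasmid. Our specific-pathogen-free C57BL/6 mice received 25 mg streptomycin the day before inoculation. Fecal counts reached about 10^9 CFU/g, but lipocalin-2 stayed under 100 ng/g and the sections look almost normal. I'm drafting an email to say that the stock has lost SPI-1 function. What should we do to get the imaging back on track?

That email could blame a perfectly good stock. Even with functional SPI-1, a SPI-2 mutant can reach those counts in streptomycin-treated mice without appreciable day-one colitis. Early inflammation depends on the microbiota left by the antibiotic, so test the pretreatment first.

Make sure the reporter strain still grows on ampicillin. Then give a small group 20 mg ampicillin sodium salt in 50 µL sterile water by gavage, once, in place of streptomycin. Wait 24 hours, take feces to verify low starting lipocalin-2, and inoculate orally with 5 × 10^7 CFU.

The following day, colonization should be much the same, while lipocalin-2 should clear 200 ng/g by a wide margin. An increase of around a hundredfold is plausible, though experience across facilities is lacking and your own pilot must settle it. Check the cecal histology too.

If the tissue is inflamed, use ampicillin for every imaging group and analyze the earlier images separately. If it stays quiet, then investigate the stock, including whether its fluorescent plasmid reduces virulence.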